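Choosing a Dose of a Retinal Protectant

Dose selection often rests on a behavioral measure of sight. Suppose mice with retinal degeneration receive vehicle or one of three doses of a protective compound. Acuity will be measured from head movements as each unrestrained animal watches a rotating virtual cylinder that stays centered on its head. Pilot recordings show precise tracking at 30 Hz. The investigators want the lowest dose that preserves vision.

The dose-response curve inherits any error in the thresholds, so first make sure the display is not alarming the mice. Prompt recentering seems desirable, but it makes stripes swell on one side like something looming. A startled mouse moves, drags the cylinder along, and is startled anew. Time spent in this oscillation could make a protected animal appear impaired.

Add lag on purpose. Place the center at the average of the 20 most recent head positions, without applying that average to rotation or scored head angles. In live pilot animals, compare head and center traces for jerks that both follow and trigger shifts. Lengthen the average until such runs vanish, even if tracker noise disappeared much earlier. Support for this practice is observational, and the size of any acuity bias is unknown, so trust the traces over the starting number.

Lock the window for vehicle and all doses. Then collect thresholds, plot them against dose, and select the lowest dose meeting your predefined criterion. Smoothing the pilot recordings afterward cannot undo what those mice saw.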